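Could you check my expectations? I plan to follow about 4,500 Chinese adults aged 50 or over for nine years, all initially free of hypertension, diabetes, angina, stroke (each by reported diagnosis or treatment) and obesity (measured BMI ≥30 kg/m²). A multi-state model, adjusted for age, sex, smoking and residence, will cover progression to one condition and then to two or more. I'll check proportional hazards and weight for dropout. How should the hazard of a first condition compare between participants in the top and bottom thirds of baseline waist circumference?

Let's start with what the tape measure picks up. A larger waist mostly means more abdominal fat, which promotes insulin resistance and raised blood pressure. Clothing, breathing and tape placement add noise, but errors of a centimetre or two will rarely move anyone between the outer thirds, whose averages probably differ by roughly 20 cm.

Now we take the scales and the BMI cut-off, which both decides who enters and defines an outcome. Chinese criteria usually put obesity at 28, so we will count some people as healthy whom local practice would call obese. To undo our comparison, that would have to strip the excess risk from the top third. Instead, it keeps people with a BMI of 28 to 30 in that third, where they are at high risk. They also need only a small weight gain to reach 30, so part of our association is built into the definition. However, hypertension is likely to supply most first events at this age, and both it and diabetes rise with waist size well below either cut-off. The threshold can shift the size of the ratio, but is very unlikely to change its direction.

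Then we have the questionnaire, which records being diagnosed as well as being ill. Larger people may be tested more often, inflating the ratio, while missed disease can dilute it. Adjusting for residence absorbs some of the difference in access to care, and the remainder would have to be implausibly large to create or erase the whole gradient.

So we should expect a clearly higher hazard of a first condition in the top third, with a hazard ratio of roughly 1.5 to 2 as a working estimate. We should define the thirds within each sex, and refitting without obesity as an outcome will show how much comes from crossing the BMI threshold.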